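When the quickest cases decide how long an experiment lasts, slower ones are recorded as unable to respond.

Leaves given genes for making the plastic PHB in their cytosol illustrate this. A fluorescent marker peaks within five days, but the polymer probably needs much longer to build up. Harvesting by the marker makes productive gene sets seem inactive.

Similarly, some rats offered nicotine favour the drug lever only after initial training, once each dose demands more presses. Dismissing them on the early learners' timetable understates how many acquire the habit. The leaves and rats share an error of scoring, with no common mechanism.

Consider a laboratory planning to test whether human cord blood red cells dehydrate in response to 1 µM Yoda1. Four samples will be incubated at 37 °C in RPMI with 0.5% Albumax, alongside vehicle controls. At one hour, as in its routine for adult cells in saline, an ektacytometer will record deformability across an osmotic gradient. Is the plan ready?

Unfamiliar material is again being judged once, at a familiar material's pace, so delay would pass for incapacity. The one-hour scan matches the premature harvest or dismissal, and an unchanged profile could be misreported as a peculiarity of newborns.

A pilot is needed. Even adult cells, which this dose dehydrates within 30 minutes in saline containing 2 mM calcium, need about 6 hours in RPMI/Albumax, probably because of its low calcium. Their fragility curves track vehicle for roughly 3 hours. A similar lag in cord cells on this instrument is only a suspicion. To test it, scan treated and vehicle pairs at 0.5, 3, 6 and 24 hours. Also treat cord and adult cells for 30 minutes in the calcium saline, with the adult cells serving as the positive control.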